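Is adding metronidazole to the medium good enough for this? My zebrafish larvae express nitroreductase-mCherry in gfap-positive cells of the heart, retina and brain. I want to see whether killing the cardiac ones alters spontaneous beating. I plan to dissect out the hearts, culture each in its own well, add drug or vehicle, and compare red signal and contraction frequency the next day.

Rejecting the bath because of this promoter would be a mistake. Bathing confuses the interpretation in intact larvae, where the drug reaches nitroreductase-expressing cells in both the heart and the central nervous system, and either loss could change the beat. Your hearts are isolated before they meet the drug, so the wells contain no brain, retina or spinal cord to damage. Add metronidazole directly to the culture medium and compare cell loss and contraction frequency with your vehicle wells, just as you planned.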